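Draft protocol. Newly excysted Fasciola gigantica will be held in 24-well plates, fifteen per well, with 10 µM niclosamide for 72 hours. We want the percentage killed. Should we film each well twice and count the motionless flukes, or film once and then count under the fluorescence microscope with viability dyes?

Comments. The first option records an early effect and reports a final one. Whenever the end result demands more than the sign does, success is inflated. Fly larvae short of moulting hormone can manage one moult on extra cholesterol, probably through residual enzyme activity, and look rescued although they then stall.

Stopping is your single moult, so filming alone could count paralysed flukes as killed. Juveniles of F. hepatica can lie still but alive for three days at about a thousand times niclosamide's motility IC50. Neither total stillness nor potency estimates killing. Suspect the same in your species, and take the second option.

1. Report the film as motility inhibition.
2. Wash three times in warm PBS, then stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in darkness.
3. Validate the dyes: solvent controls should be green, and killed controls red.
4. Give survival as green-only flukes over all examined.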